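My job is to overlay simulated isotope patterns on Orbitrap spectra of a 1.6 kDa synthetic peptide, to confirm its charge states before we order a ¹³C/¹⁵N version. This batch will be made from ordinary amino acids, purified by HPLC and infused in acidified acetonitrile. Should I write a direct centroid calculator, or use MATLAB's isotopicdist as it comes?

An overlay relies on a computed reference, and those can mislead when a program is pushed beyond the inputs its defaults were chosen for. So I need to ask whether I'm pushing this one.

With nearly complete ¹³C/¹⁵N labeling, isotopicdist can put peptide peaks more than 5 ppm out, enough to dominate the mismatch and spoil a joint enrichment fit. The evidence is limited, but the probable cause is that its internal settings assume natural abundance.

That trouble requires an enriched composition, and ordinary amino acids have just the abundances the program expects. The labeled version doesn't enter this calculation, so writing new code would gain me nothing. I'll give isotopicdist the formula, keep its defaults, convert the masses to m/z for each charge state, and make the overlays.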